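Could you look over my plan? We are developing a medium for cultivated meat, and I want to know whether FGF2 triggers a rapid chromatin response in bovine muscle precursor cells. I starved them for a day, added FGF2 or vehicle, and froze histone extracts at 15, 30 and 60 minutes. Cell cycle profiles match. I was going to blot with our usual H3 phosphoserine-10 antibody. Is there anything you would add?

Add an H3K9me2S10ph antibody as your lead probe, keeping your usual one on a parallel blot. In starved human fibroblasts, EGF's detectable effect is on tails with dimethylated lysine 9, which many S10ph antibodies overlook, so yours could miss everything.

Validate the newcomer against unmodified, singly modified and doubly modified peptide spots (0.5 and 1 µg); it should bind only K9me2S10ph. Normalize each mark to total H3, then to its time-matched vehicle mean.

Results elsewhere are mixed, and FGF2 in cattle cells may differ, so see for yourself which mark moves.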